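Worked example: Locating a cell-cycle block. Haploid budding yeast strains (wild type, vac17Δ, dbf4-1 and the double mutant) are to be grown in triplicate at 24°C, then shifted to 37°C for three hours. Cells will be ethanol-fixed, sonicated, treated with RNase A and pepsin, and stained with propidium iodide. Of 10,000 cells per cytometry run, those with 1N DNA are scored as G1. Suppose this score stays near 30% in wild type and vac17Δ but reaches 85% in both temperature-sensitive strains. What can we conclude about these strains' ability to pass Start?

Propidium iodide tells you whether cells have replicated their DNA, whereas Start is the earlier commitment that triggers budding, spindle pole body duplication and the S-phase programme. The question is whether enough cells could be past Start, yet still 1N, to explain the rise from 30% to 85%.

Here they easily could. Dbf4 activates the Cdc7 kinase, which fires replication origins downstream of Start. At 37°C, dbf4-1 cells should still activate G1 cyclin-dependent kinase and bud, while failing to begin bulk replication. Three hours is enough for most of the population to collect at that point, typically as large-budded cells with unreplicated DNA. Your gate would call them all G1, and sonication will not detach their buds. A transient heat-induced Start delay is an unlikely explanation, since it normally passes well within three hours and your wild type shows no accumulation.

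You can conclude that both dbf4-1 strains accumulate with unreplicated DNA, and that deleting VAC17 does not detectably relieve this. You cannot conclude that they fail Start. Most likely both pass it and stall at replication initiation, while wild type and vac17Δ keep cycling, although an additional Start defect in the double mutant would be hidden by the same 1N peak.

Relabel the score as 1N and count buds in the fixed samples. To compare Start directly, release G1-synchronised cells at 37°C and follow bud emergence or Whi5 nuclear exit. Budded 1N cells have passed Start, whereas a Start block leaves cells unbudded with nuclear Whi5.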